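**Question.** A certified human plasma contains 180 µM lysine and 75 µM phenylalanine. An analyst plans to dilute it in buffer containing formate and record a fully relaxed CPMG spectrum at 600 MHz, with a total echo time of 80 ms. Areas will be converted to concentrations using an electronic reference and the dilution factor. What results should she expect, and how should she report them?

**Model answer.** The certificate counts every molecule, whereas the experiment weights molecules by how long their signals last. Whenever a small species exchanges rapidly with a large one, its signal becomes shorter-lived. A relaxation filter then passes less of it, and because short-lived signals give wide lines, what does pass is broadened.

Here the large species is plasma protein. Lysine could read as low as about 90 µM and phenylalanine as low as about 50 µM, which might be mistaken for deterioration of the material.

She should use the broadening to estimate the totals. This requires protein-free standards in the same buffer, at the same temperature and with the same apodization. From each metabolite's fitted half-height width she subtracts its standard width, and also the change in formate's width, since formate doesn't bind and reports only on shimming.

At these settings, the empirical multiplier is about 1 + 0.567 × the excess in Hz. Thus a visible 115 µM of lysine with 1.0 Hz of excess would become 180 µM. She should report linewidth-corrected estimates, expecting them generally to lie within about 10% of the certificate.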